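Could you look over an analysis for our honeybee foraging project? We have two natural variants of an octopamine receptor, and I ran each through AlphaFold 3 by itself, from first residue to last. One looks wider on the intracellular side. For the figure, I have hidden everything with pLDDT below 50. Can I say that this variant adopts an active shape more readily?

That claim could credit the variant with an opening made by residues you have hidden. AlphaFold 3 can tuck the disordered C-terminal tail into the G protein cavity, where it stands in for a partner and biases the helices, even at low pLDDT.

Display everything and look inside the cavity. Then trim both input sequences just past helix 8 and rerun each with 20 seeds, five models per seed. Compare the helix 3 to helix 6 distances with your originals. If the variants still differ, you have a prediction worth testing in cells.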